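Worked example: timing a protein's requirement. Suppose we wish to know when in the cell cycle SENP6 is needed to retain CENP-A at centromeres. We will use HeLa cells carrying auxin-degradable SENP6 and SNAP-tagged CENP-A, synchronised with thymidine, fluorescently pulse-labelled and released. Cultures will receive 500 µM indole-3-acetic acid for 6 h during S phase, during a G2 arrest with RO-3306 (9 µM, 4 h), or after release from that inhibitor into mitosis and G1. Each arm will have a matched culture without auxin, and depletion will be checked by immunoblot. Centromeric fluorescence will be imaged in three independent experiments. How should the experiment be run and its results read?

Let's put the clocks side by side. HeLa S phase lasts roughly 7–8 hours, mitosis about one, and G1 around ten. Auxin-induced degradation typically takes roughly an hour, leaving several hours without SENP6 in each arm. However, cells leaving RO-3306 may finish mitosis before depletion, so that arm mainly tests G1. Also, six hours of auxin in the G2 arm would outlast a four-hour arrest, so we must either treat for four hours or extend the arrest in both paired cultures.

Could synchronisation itself create a need for SENP6? Matched cultures account for drug effects alone, though not an interaction with depletion. That interaction would have to destabilise a large share of normally very stable CENP-A. Brief, reversible arrests make this unlikely, particularly if loss appears both during arrest and after release.

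Replication shares labelled CENP-A between sisters, halving the signal per resolved centromere. That rivals a substantial depletion effect, but it happens equally without auxin, provided we compare cells at the same stage.

We can therefore run the design, labelling once, washing out the dye and fixing each pair together at the end of its window. We confirm stage by DNA content and depletion by immunoblot, then divide background-corrected centromeric intensity with auxin by its matched control. A ratio below one means SENP6 is needed to retain existing CENP-A in that window, and reductions in all arms indicate a continuing requirement across the cycle. A ratio near one means no detectable requirement over that exposure.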